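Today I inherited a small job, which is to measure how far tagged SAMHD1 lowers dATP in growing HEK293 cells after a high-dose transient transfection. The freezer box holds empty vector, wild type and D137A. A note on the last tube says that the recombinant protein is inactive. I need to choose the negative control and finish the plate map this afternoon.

That note describes purified protein. D137A disrupts allosteric activation but spares the catalytic site, and at these expression levels it may still consume dATP. I should expect it somewhere between vector and wild type. Using it as my baseline could therefore make the wild-type effect look too small.

I will get the catalytic mutant D207N for my null, confirm comparable expression, and treat D137A as a test sample. Not every lab sees the same behavior, so my first plate will check whether D207N matches vector and where D137A falls.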